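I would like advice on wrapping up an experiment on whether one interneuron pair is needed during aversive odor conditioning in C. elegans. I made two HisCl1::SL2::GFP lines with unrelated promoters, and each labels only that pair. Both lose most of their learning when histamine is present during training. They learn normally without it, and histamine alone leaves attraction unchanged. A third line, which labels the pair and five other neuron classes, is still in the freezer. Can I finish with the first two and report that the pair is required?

Results like yours arise when histamine opens HisCl1 chloride channels, quiets the expressing cells during training, and leaves the rest of the nervous system unable to make up the loss. Washing out the drug lets those cells work again for the test.

Specific lines can mislead when they show normal learning, since other neurons may be compensating. In that situation you would take a broader line with a defect, knock down HisCl1 in the candidate, and look for learning to return. Here, two independent specific drivers already impair learning. There is no negative result to explain, so leave the third line frozen and finish in the ordinary way.

1. Document expression in both lines. Count how often the pair is labeled, and look carefully for faint cells. Unrelated promoters are unlikely to share the same unseen expression, which is why their agreement carries so much weight.

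2. On several separate days, condition food-deprived animals for your usual period in odor or plain buffer, each with and without 10 mM histamine. Include nontransgenic worms, and code the tubes so that scoring is blind.

3. Wash every group three times and measure chemotaxis on agar containing no histamine. For each plate, subtract the number of worms at the control spot from the number at the odor, and divide by the total scored.

4. Analyze each line by two-way ANOVA. The odor-by-histamine interaction tests whether silencing changes the effect of conditioning. Report the size of that change too.

5. Confirm that the final data still show normal learning without histamine, normal attraction after histamine alone, and no drug effect on nontransgenic learning.

If these hold, report that activity in the pair is required during conditioning for normal learning. Confine the claim to this odor and this training procedure, because other odors and appetitive learning may use different cells.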